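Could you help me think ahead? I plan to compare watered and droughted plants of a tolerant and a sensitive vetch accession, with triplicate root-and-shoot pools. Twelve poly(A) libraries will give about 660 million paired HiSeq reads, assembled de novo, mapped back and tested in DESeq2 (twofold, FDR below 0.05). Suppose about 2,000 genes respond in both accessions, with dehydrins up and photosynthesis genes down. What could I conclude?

Your design averages about 55 million reads per library, which is ample, and three independent pools per group are enough to detect strong drought responses.

It is reasonable to ask whether library preparation and mapping to a de novo assembly could create the differences. They do distort counts, through transcript length, GC content and fragmented or merged contigs. However, you are comparing each gene with itself, watered against droughted, within an accession. With the libraries prepared alike and mapped to one assembly, those biases apply to both sides and largely cancel. Even poorer mapping of one accession affects both of its treatments. DESeq2 adjusts for depth, and random preparation noise enters the replicate variance. To mislead you, an artefact would have to track watering, exceed twofold across some 2,000 genes in both accessions, and happen to raise dehydrins while lowering photosynthesis genes. That is not credible. Redundant contigs may alter the exact tally, but not the pattern.

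You could conclude that the two accessions share a substantial, real drought response at the whole-plant level, with increased expression of cellular protection genes and reduced expression of the photosynthetic machinery. The genes moving in the same direction in both are your core vetch drought response. Because the sensitive accession mounts it too, your best candidates for tolerance will be genes whose response differs in size or direction, which you can find with an accession-by-treatment interaction in the same data.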